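If you probe bacterial DNA with an antibody against DNA:RNA hybrids, you naturally take a darker spot to mean more hybrids. But the antibody also binds leftover double-stranded RNA, which can vary between strains just as you expected the hybrids to.

Or take rehydration, scored as drink minus urine. Water lost in stool counts as retained, flattering a poorly absorbed milk drink however many volunteers you recruit. Both measurements include more than their labels admit, and repetition preserves the excess.

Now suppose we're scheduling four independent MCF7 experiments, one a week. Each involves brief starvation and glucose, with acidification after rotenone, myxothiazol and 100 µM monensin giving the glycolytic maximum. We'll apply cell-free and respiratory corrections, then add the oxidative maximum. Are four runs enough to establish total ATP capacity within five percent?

Notice that we've labelled all the remaining acid "glycolysis". Any other contribution is our double-stranded RNA, our stool water. Four runs could agree beautifully on an inflated total.

And there is a floor here. Given no sugar, these cells still show roughly 15–18% of the glycolytic capacity seen with glucose. We don't know its source, or whether it persists when glucose is present. So put identically treated glutamine-only and pyruvate-only wells on every week's plate. Calculate the total with and without the floor inside each experiment, and only then average. If those two totals differ by more than five percent, report both, because extra weeks won't close that gap.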